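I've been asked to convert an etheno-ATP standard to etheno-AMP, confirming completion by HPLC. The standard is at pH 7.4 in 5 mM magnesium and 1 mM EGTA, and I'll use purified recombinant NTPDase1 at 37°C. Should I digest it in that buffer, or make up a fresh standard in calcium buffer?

The obvious fear is that EGTA will take up the magnesium, but it binds magnesium weakly and is outnumbered fivefold.

I would, though, be trusting one enzyme's reputation for two successive reactions. That can fail when several enzymes share the work and respond differently to the buffer. In the mixture released from bladder lamina propria, magnesium with EGTA can hasten ATP loss yet block ADP hydrolysis, probably for that reason. Labs' results differ, so anyone using that mixture should check each step separately.

My tube contains no such mixture. NTPDase1 is the only catalyst, and it hydrolyses both nucleotides with either calcium or magnesium. Its textbook properties therefore describe the whole reaction, and a fresh standard would gain me nothing. I'll add enzyme to the existing solution, incubate, and run the planned HPLC.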